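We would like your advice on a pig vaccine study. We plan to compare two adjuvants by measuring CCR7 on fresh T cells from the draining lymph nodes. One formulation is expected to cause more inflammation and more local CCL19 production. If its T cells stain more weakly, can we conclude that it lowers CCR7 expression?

That reading alone would not show it. In inflamed mouse nodes given extra CCL19, bound chemokine conceals CCR7, and brief acid treatment largely reverses the dimming. Results differ across labs, and masking in pigs is possible but unproven, so check split samples.

Try 15–60 seconds on ice in 0.2 M acetic acid with NaCl (usually 0.5 M; confirm in a stripping protocol), then neutralize and stain. Give matching aliquots neutral buffer instead. Present both readings, and call it masking if only acid brings the weaker group toward the brighter one.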